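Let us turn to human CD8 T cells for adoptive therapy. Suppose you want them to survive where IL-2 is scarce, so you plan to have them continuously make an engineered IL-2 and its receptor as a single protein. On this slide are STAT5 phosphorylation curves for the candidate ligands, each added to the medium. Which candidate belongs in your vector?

Soluble potency does not measure how long a tethered receptor keeps signaling. The leftmost curve may therefore yield cells that look starved, while one far to the right yields cells that thrive. So build both strong and attenuated fusions, trying several linkers for each. Take cytokine away, keep fed and starved comparisons, and divide the engineered fraction on day five by its day-one value. Choose the pairing that enriches, maintains Bcl-2 and divides. Our knowledge here comes from limited mouse work, which is why you must run this screen in human cells yourselves.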